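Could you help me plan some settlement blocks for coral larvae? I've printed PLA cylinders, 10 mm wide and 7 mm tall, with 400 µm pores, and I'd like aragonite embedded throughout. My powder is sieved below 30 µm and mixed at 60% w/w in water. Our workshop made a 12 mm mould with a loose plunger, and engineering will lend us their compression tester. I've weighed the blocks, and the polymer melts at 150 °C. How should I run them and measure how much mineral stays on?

Change the tester's speed before anything else. At a conventional 1–5 mm/min, expect little mineral inside, even though water emerges and the load climbs normally. Water probably slips past the plunger early, leaving a paste too stiff to penetrate.

Begin by crushing a spare and picking a force below its yield point. Add about 1 mL of slurry per block and drive at 150 mm/min, under displacement control, until that force is reached. Should a practice block overshoot, bring the trigger down and stay fast.

Bake each block in its packed powder at 155 °C for 45 minutes. Once it is cool, give it 30 minutes of sonication in water, dry it and weigh it. Divide the gain by the finished weight, taking 6–8% as a rough guide, and split a block to see whether the core is coated.

The speed effect has only been looked at informally in one system. Set aside blocks for 50, 100 and 200 mm/min, with everything else constant, to check that your uptake has flattened out.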